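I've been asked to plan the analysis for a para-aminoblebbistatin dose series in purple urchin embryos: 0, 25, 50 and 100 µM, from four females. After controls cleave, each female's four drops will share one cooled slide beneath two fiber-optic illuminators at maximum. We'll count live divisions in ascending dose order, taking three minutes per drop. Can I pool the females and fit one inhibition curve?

Before choosing a model, I need to consider what happens to samples awaiting their turn. All are illuminated while only one is being read. If illumination can erode a treatment, the last sample read has had the most opportunity to recover, and a fixed reading order ties that recovery to the variable under study. Replication simply repeats the bias.

Our 100 µM drop comes last, so it will have had nine minutes of light before counting begins. Any divisions gained in that wait will make the top dose look weak. I could fit a tidy curve with a false plateau and recommend more drug than we need.

Nine minutes is long enough to matter. The compound's photostable reputation notwithstanding, 5–7 minutes under such lamps can release a 100 µM block with nothing washed out, and some embryos may finish dividing. The drug seems to be inactivated, though that is only inferred. There's no established recovery rate with which I could correct the counts.

So the collection has to change before I pool anything. Each dose gets its own foil-covered dish at 12°C, and we'll follow timing in a spare solvent dish. At one set interval after control cleavage, we'll fix samples of every dose under dim light. Then we can score furrowing and completed division separately, at leisure, and I'll fit the curve with female as the unit of replication.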